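Leftovers from one stage of an experiment can stifle the next. In rapid Nanopore sequencing, adding more DNA extract can give a poorer library of readable molecules. One extraction kit's buffer reportedly inhibits the preparation, possibly through its azide preservative, and extra DNA brings extra buffer.

Stained tissue can similarly yield few peptides for protein analysis when chemically treated as a crude extract, probably because the dye eosin remains. Washing the proteins first restores the yield. In each case, good material is let down by what arrives with it.

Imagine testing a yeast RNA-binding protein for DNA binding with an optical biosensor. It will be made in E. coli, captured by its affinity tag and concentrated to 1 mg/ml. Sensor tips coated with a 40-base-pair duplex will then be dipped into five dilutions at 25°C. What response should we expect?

This protein also arrives from a messier stage, and its equivalent of buffer or dye is bacterial RNA. Such RNA can persist even through boiling in SDS, gel electrophoresis and electro-elution, and conceal DNA binding in gel assays, probably by blocking the binding site. On a biosensor, therefore, suspect a misleadingly small response, easily mistaken for no affinity.

Bound RNA may resist simple washing, so compare mock-treated protein with protein given RNases A and T1 for 30 minutes at 37°C. Dip a DNA-coated tip into RNase alone, because RNase A can bind DNA. Verify that the treated protein stays dissolved and that its RNA is gone. Otherwise, try anion exchange, or on-column urea washes with refolding.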